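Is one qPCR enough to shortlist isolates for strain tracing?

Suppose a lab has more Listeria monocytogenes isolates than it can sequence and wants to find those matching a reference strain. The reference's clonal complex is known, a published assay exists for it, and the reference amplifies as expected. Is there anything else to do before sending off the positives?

Yes, account for the negatives. A marker can disappear within a clone, as CC9's lmo1118 sometimes does, so true matches may test negative even though your reference amplifies. Whether other markers do this often is uncertain.

Test negatives for other locally common complexes and exclude only clear positives. Set Ct cutoffs just above your own early true positives, using known positives and negatives at similar DNA concentrations, since published cutoffs can accept false signals. Species-check and sequence whatever stays unassigned, along with target positives. Genome-wide distances will identify matches and reveal any the assay missed.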